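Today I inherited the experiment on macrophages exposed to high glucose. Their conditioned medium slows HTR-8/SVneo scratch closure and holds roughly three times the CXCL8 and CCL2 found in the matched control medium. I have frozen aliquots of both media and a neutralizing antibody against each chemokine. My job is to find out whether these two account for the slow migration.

These cells may need baseline chemokine to move, so saturating antibody could keep them slow and hide a rescue. I want to remove only the surplus. I will try 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, singly and combined, on scratches in both media, with IgG-matched isotypes. Then I will take the lowest dose that brings treated closure near that of control medium with isotype, without slowing the control. The evidence for an optimum is slim, so I will also add graded recombinant chemokines to control medium and look for slowing.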